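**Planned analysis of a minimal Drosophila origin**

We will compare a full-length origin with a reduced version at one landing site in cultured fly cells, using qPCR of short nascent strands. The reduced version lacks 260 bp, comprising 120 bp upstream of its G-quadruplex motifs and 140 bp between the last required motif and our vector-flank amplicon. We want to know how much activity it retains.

We will move the reduced construct's amplicon about 140 bp outward, counting only the intervening deletion, to equalise motif-to-amplicon distances. Keeping one pair would change both origin and measuring position. For a shortened β-globin origin in chicken DT40 cells, measuring under 200 bp closer roughly doubles the signal.

Since that effect isn't established in flies, we will run both pairs on one reduced-origin preparation, and a gap exceeding replicate scatter will show that placement matters here. Every pair will be calibrated on its line's genomic DNA. Retained activity will be calculated from the equal-distance readings.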